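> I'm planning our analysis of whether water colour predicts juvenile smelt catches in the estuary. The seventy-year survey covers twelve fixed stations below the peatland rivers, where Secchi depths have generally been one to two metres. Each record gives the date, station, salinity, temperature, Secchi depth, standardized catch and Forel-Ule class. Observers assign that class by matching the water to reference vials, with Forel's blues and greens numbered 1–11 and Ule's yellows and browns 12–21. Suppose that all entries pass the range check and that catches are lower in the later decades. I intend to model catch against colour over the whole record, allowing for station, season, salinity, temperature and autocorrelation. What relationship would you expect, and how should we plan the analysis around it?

Each colour entry requires an observer to look at the water, choose the nearest available vial and write down its number. That number can change without the water changing if the available vials or their numbering change.

Peat drainage and Secchi depths of one to two metres suggest mostly yellow to brown water, in the upper part of the scale. Browning could reduce feeding success or prey production, so lower catches at higher classes are plausible. However, murky water can also shelter young smelt, making the expected sign uncertain.

Seasonal and salinity differences are already covered, and fixed stations limit changes in geographical coverage. Day-to-day lighting and observer disagreement should mostly weaken a relationship. None of these readily produces a large false trend.

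The two-part scale could. Forel's portion ends at 11, and nothing stated establishes that Ule's portion was carried throughout all seventy years. An observer with only Forel's vials would probably record brown water as 11, the nearest match. That entry passes the range check. If the full set arrived later, unchanged water could jump to the high teens just as catches were falling, producing a convincing negative association. Allowing for autocorrelation would not repair it. This is a risk rather than an established feature of the survey, but it would leave a recognisable trace.

Before fitting, plot the class distribution by year against Secchi depth. An early pile-up at 11 with nothing above it, followed by higher classes appearing across stations without a matching loss of clarity, would strongly indicate a restricted scale. Early values spread through the browns would dismiss the concern and justify using the whole record. If the ceiling appears, fit colour only over the full-scale years, since the earlier shades cannot be recovered.

For the usable period, fit the intended model with colour as an ordered predictor and a smooth year term, so that unrelated long-term decline is not credited to colour. The tentative expectation is a weak negative relationship, smaller than the raw seventy-year comparison would suggest.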